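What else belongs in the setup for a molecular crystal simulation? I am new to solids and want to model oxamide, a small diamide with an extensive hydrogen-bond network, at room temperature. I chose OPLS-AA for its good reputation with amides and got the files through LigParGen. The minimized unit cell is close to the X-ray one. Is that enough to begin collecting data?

Not yet, because that reputation belongs to tabulated OPLS-AA, which assigns charges by atom type. LigParGen computes them afresh, so you effectively have another force field. With urea, its stronger charges appear to turn the crystal into a dense, frozen, disordered solid, although the minimized cell and cohesive energy look fine. The evidence is limited to that compound and the cause is unproven, so test oxamide yourself.

Put the two charge sets side by side. Much larger differences between hydrogen-bonding atoms are a warning. Most importantly, give each model 10 ns or more at constant temperature and pressure, with about five cells per side and independently scaling axes, and inspect the packing.

Order in a persistently deformed cell means distortion. Disorder without translation or rotation means an amorphous solid, while disorder with motion means a melt. Only for an ordered crystal should you compare the magnitude of E(crystal)/N − E(isolated molecule) with the sublimation enthalpy.

Also try hotter runs and any other available polymorph. If you later add water, check solution density, structure and diffusion too.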